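A yeast microscopist would naturally assume that a dye which reaches the cell's digestive compartment in thirty minutes will do so in older cultures too. Yet as cultures stop growing, FM4-64 needs about three hours. Nobody knows why, and an early image catches it in transit.

An immunologist may similarly allow horse white cells half an hour to produce their burst of oxidants, ample for pigs or deer. The horse response, also for unexplained reasons, can take twice that to crest. In both fields, borrowed timing passes off an unfinished response as a poor one.

**Worked case**

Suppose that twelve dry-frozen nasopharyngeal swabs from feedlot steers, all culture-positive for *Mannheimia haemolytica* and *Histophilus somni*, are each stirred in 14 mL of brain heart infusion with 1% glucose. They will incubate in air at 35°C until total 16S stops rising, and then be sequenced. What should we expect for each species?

One observation, timed by the dominant growers, will shortchange any member that develops later. *M. haemolytica*, level by about 8 hours, resembles the young yeast or the pig, and should be well represented when total 16S flattens near 10. *H. somni* turns out to resemble the horse. Expect relatively few reads, inviting the mistaken explanation that it cannot grow without CO₂ and supplements.

It can grow from such swabs, but peaks near 14 hours, with perhaps severalfold more reads. Because the evidence is slender, establish the timing locally. Add known-negative swabs, collect 1 mL initially and at two-hour intervals from 8 to at least 16 hours, and measure each species by qPCR. Keep positive and negative curves separate, and sequence the time point at which both species stand jointly highest in the positives.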